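# Proteins labelled nonenzymes for lacking enzyme annotations include some with evidence of catalysis

When a classifier's negatives are defined by a missing database annotation, some may belong in the positive class. Among well-annotated microbial Swiss-Prot proteins selected for lacking Enzyme Commission (EC) numbers and catalytic-activity annotations, only about 60% have support for a noncatalytic role. When rechecked against current records, roughly one in twenty has a catalytic Gene Ontology term, EC number or reaction, another tenth has suggestive annotations, and the rest are uncertain. A classifier built on protein sequence embeddings gives its lowest mean enzyme probability to the supported nonenzymes and its highest to the group with explicit catalytic annotations.

Counting every positive call on such negatives as a model error therefore assumes more than the labels establish. Keeping only entries with annotation scores of 4 or 5 does not solve this, because the score measures how complete the annotation is and does not certify that a protein lacks activity.

The likely explanation is that real enzymes enter the negative class and the model recognises them, which would inflate the apparent false-positive rate. However, annotations and embeddings both track homology, so inactive relatives of enzymes could fool both, making those calls real errors.

A workable way to expose doubtful labels is to grade all negatives using current names, families, EC and reaction annotations, catalytic Gene Ontology terms and caution statements. Use ordered rules that screen for inhibitors, pseudoenzymes and noncatalytic subunits, which can carry enzyme-like names. Assign "enzyme" for explicit catalytic annotations, "likely enzyme" when a name, family or tentative annotation strongly suggests catalysis, "nonenzyme" for a supported noncatalytic role with no catalytic evidence, and "uncertain" for insufficient or conflicting evidence. Then report each grade's size and mean predicted probability.

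To check your own false-positive rate, grade the held-out negatives without looking at predictions. Compare the fraction flagged among all of them with the fraction flagged after excluding the two enzyme grades. A material drop means that your rate depends on doubtful labels, but the lower figure is not a corrected rate.

How much these labels change a held-out rate isn't established, nor is the pattern for other taxa or classifiers. Do not subtract the proportions above from your rate, since they can exceed the entire fraction a model flags. Experimentally verified negatives can be scored in the usual way. Otherwise, expect some doubtful labels, report the rate as positive calls among proteins lacking enzyme annotation, and grade the negatives before interpreting it as error on true nonenzymes.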